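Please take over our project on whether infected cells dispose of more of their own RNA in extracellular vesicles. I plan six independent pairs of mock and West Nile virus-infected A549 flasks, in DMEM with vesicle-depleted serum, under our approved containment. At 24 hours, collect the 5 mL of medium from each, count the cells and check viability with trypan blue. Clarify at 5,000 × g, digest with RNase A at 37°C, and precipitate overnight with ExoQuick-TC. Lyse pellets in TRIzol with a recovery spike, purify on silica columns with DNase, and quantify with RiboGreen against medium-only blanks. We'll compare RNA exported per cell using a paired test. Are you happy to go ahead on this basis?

Consider what an infected A549 cell releases over those 24 hours. Alongside its vesicles, it sheds West Nile virions, each roughly 50 nm across and carrying an 11 kb RNA genome. We can follow one through the protocol. It stays suspended at 5,000 × g, and its envelope shields the genome from RNase A. ExoQuick brings it down overnight with the vesicles, TRIzol opens it, and RiboGreen counts its RNA just as it would the cell's own.

Would that be enough to matter? Roughly, a billion genomes weigh six nanograms, and a productive flask could release several billion or more, including noninfectious particles. Vesicle RNA from 5 mL may itself amount to only nanograms. We could therefore see a reproducible increase in all six pairs with no change in host RNA export. Neither the blanks nor the recovery spike would reveal this. A further spin is unlikely to solve it, since virions overlap small vesicles in size and vesicles can themselves carry viral RNA.

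Dying cells are another possible source, as they shed membrane-wrapped RNA. However, 24 hours is fairly early, clarification removes larger debris, and your viability check would flag substantial death, so I would leave that alone. Residual serum RNA is covered by the medium-only blanks. Carried-over RNase should be inactivated by TRIzol as the vesicles open, and DNase deals with DNA that would otherwise bind the dye.

I would not go ahead with total RiboGreen signal as the endpoint, because I am quite confident it risks mistaking virus production for disposal of host RNA. I would keep the preparation and make one change: sequence the recovered RNA, separate human from viral reads, and compare human RNA per cell, scaled to the recovery spike and corrected for the blanks. An increase there would support greater export of the cells' own RNA.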